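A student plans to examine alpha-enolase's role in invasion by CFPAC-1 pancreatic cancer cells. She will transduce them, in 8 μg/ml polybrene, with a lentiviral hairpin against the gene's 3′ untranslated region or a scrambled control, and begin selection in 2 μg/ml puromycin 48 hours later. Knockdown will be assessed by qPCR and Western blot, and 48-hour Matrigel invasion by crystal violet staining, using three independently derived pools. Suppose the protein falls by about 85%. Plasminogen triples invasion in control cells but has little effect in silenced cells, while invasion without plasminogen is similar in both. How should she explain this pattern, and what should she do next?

The pattern indicates that alpha-enolase is needed for most of the plasminogen-driven invasion, probably as a surface plasminogen receptor, while basal invasion depends little on it. Her next step should be a rescue with the alpha-enolase coding sequence.

Surface alpha-enolase binds plasminogen and favours its conversion to plasmin by activators such as urokinase. Plasmin degrades matrix and activates some metalloproteinases. Removing about 85% of the protein would therefore blunt the threefold boost. Similar invasion without plasminogen argues against a general loss of growth, motility or glycolytic energy.

Could the hairpin be acting through an unintended gene? That gene would have to affect the plasminogen response while sparing basal invasion. This is possible, for example with urokinase or its receptor, but is much less likely than an effect of the known plasminogen-binding protein she has depleted. Her three pools share one hairpin and cannot exclude it, but the rescue tests it directly.

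Because the hairpin targets the 3′ untranslated region, a construct lacking that region will escape silencing. She should introduce it or empty vector into the silenced pools using a different selection marker, confirm expression by Western blot, and repeat the assay with and without plasminogen alongside scrambled controls. Recovery of the roughly threefold response would confirm alpha-enolase's role. Including a mutant with its C-terminal plasminogen-binding lysines replaced would then test the receptor mechanism.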